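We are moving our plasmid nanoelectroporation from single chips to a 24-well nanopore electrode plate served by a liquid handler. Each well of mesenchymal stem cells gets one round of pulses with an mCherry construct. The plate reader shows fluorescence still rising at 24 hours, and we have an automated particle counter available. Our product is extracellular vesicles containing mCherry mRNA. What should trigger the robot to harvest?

Use time since the pulse, calibrated against the RNA in the vesicles. Both convenient triggers are likely to fire late. Fluorescence reports accumulated protein, while particle output can peak near hour 12, when vesicle mRNA is already declining. That cargo can peak near hour 8, with no obvious delay behind cellular mRNA.

1. Assign wells to plasmid, buffer-only pulses and no treatment. Have the robot save and renew their medium every 4 hours until hour 32, beginning with the 0–4-hour interval.
2. Recover small vesicles by size exclusion, combining matched wells if material is scarce.
3. Determine particles, N, and copies, M, for each interval. Use DNase, synthetic mRNA standards and controls without reverse transcriptase.
4. Plot ΣM and ΣM/ΣN against stopping time. Schedule the harvest where the first levels off and further collection only lowers the second.

Reserve hours 0–16 initially, with no medium sent to waste, and try 8–12-hour endpoints if copies per vesicle matter most. Your plate may shift these times, so trust its calibration. Finally, verify intact transcript in the pool and mCherry production in recipient cells.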